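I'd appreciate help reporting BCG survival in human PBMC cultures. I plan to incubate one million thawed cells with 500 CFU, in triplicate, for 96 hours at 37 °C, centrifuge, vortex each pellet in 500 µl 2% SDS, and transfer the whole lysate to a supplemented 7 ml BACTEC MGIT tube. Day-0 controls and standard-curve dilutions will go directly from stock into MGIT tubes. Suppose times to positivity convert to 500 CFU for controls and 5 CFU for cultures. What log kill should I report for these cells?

The arithmetic gives log10(500/5) = 2, but time to positivity measures viable numbers only if samples and standards grow under equivalent conditions. Here, only the PBMC samples encounter SDS.

Incomplete release of intracellular BCG is unlikely to matter. A 2% SDS solution readily dissolves a million PBMCs, and because the whole lysate is transferred, bacteria attached to debris still reach the tube.

Detergent injury and carryover are much more serious. Mycobacteria can tolerate brief SDS exposure when it is then removed, but this protocol transfers 10 mg into about 8.3 ml, assuming the usual 0.8 ml of supplement. That leaves roughly 0.12% SDS, or 4 mM, throughout incubation, whereas a few hundredths of a percent can impair slow-growing mycobacteria. Albumin in the supplement will bind some, but with roughly sixty SDS molecules per albumin, it cannot be relied on to neutralize the detergent. Delayed growth or negative tubes are likely. At a doubling time of roughly one day, a delay of six to seven days would mimic the entire hundredfold reduction, and killing or continuous inhibition by SDS could readily produce that. The detergent-free controls and standards would attribute all of this loss to the PBMCs.

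No log kill should therefore be reported from this design, as the apparent 2 logs could be largely or wholly an SDS artifact. The pellets should instead be lysed in sterile water, with day-0 BCG-plus-cell samples taken through the same centrifugation and lysis, and recovery checked against directly inoculated stock. A cell-free 96-hour control would separate cellular effects from those of the medium, while 500 CFU put through the original SDS procedure would show the size of the artifact. Net log kill can then be reported as log10(processed day-0 CFU/processed 96-hour CFU).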